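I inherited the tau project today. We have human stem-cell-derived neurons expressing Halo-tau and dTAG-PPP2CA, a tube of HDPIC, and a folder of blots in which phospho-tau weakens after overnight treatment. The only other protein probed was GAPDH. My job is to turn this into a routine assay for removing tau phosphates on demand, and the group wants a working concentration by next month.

Before picking a concentration, I need to know whether the tau is still there. HDPIC is a chloroalkane, and these HaloTag-dTAG bridges can deplete their target dose-dependently without detectable dephosphorylation. TFEB-Halo gets fainter and stays put, whereas the same phosphatase shifts TFEB rapidly through a non-covalent bromoTAG-dTAG bridge. I can't assume tau behaves either way. The cause is unsettled, and the related PhosTAC7 reportedly works on some Halo substrates when recruiting the PP2A scaffold.

First, I need neurons carrying the target with active PPP2CA, inactive H118Q or dTAG alone. The mutant can express poorly, so I'll adjust transduction until levels match.

Second, I'll give all three a dose series with vehicle and keep two columns of numbers. The whole tau smear over GAPDH gives abundance, and phospho-tau over total tau gives phosphorylation. This matters most, because the old blots mix those quantities together. A lambda phosphatase lane will show where stripped tau runs.

Third, I'll fix my criterion in advance. A downshift or reduced ratio must depend on both compound and active enzyme. If tau fades in all three cultures, I'll call it depletion.

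Fourth, if fading is all I get, I'll keep PPP2CA and replace Halo with bromoTAG. I'll begin with BDPIC at 100 nM for two hours, add 15- and 30-minute samples, and titrate up to 10 µM without presuming a hook effect. Those conditions suit TFEB, so tau will need the full controls again.

Fifth, I'll check bridging by co-immunoprecipitation and by competing with a 10- to 100-fold excess of a non-degrading ligand for either tag. After BDPIC washout, I'll look for recovery over roughly one to four hours.

Finally, I'll repeat with endogenously tagged tau, allowing for a smaller effect, and assay microtubule binding separately. Then I can recommend a concentration.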